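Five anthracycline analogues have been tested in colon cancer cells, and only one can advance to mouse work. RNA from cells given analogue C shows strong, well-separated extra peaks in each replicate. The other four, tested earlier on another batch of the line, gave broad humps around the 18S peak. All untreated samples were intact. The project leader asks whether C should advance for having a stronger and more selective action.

**1. Do the peaks justify choosing C?**

They do not yet. Broad fragments are the typical chemotherapy response in clean cells. Mycoplasma can make degradation look sharper and possibly stronger, despite consistent replicates and intact controls.

**2. What must precede the ranking?**

Test both batches by Mycoplasma PCR. Replace or cure and retest infected cells, then compare all five analogues in one clean stock, counting diffuse signal and confirming death.

**3. Would a positive test explain the peaks?**

It would only raise suspicion, because evidence across lines is limited. Peaks giving way to smears after curing would implicate infection.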